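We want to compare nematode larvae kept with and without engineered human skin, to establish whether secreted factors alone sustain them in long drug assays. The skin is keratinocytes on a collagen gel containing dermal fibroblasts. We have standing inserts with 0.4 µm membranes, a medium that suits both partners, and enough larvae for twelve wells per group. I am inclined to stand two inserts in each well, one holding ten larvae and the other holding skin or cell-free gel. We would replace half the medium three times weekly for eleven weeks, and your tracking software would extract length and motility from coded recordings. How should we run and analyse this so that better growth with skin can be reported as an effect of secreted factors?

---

Cell-free gel covers the effects of collagen, and twelve wells give us twelve replicates per group. Our claim also depends on the compartments remaining separate for an unusually long time. Pores this fine ought to stop cells, and nothing in the dimensions predicts failure. Limited experimental evidence, however, indicates that fibroblasts can leave a collagen tissue and turn up in the next insert by roughly the third week, overgrowing whatever is there. That knowledge is qualitative, the path is unidentified and not every laboratory sees it, so we should verify separation ourselves. Otherwise, larvae thriving on a layer of stray cells could be counted as responding to secretions.

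Let us run the comparison with permanently marked fibroblasts, searching each larval insert for them every week and again at the end. We should analyse length, motility and survival by well, both including and excluding any invaded wells, and test filtered conditioned medium afterwards. A benefit in clean wells that the medium reproduces would make a good case for secreted factors.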